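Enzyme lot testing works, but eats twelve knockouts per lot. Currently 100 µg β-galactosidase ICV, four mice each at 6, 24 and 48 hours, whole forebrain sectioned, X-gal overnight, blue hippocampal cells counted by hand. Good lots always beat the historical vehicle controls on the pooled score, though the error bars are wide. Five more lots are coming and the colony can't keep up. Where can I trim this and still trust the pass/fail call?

I'd go to three knockouts per lot at 48 hours only, with a cell uptake test first. That takes your five lots from sixty mice to fifteen, plus a few controls. A pass/fail call doesn't need a time course. During the first day the staining is mainly around vessels, and hippocampal neurons take about two days to turn blue, so pooling in the early animals probably widens your error bars.

1. Check the cut against your old data. Split the scores by time point, then draw sets of three from each lot's 48 hour animals and see whether the call ever changes. If it does, keep four.

2. Screen before injecting. Measure specific activity with 4-MU-galactoside, then overnight uptake into deficient fibroblasts at three or four subsaturating doses beside a good lot. If uptake depends on mannose 6-phosphate, include wells blocked with 5 mM. Lots that fail here cost no mice.

3. Set the pass mark from previous good lots at 48 hours, since a half-strength lot could still beat vehicle. Decide beforehand that borderline results earn two more mice, and exclude animals only for a documented missed injection.

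4. Count four to six matched hippocampal sections per mouse, scoring the neuronal layers, including CA3, separately from vessels. Use a fixed threshold in QuPath or Fiji, score blind and average by animal. Overnight X-gal can saturate and hide weak lots, so try two, four and eight hours on spare good-lot tissue, and reset the pass mark if you switch.

5. Share controls. One or two vehicle brains and a couple of reference-lot brains, sectioned and stored at minus 80°C, can supply every staining run and reveal drift that historical controls miss.

If the scatter is still too wide, perfuse with saline and assay one hippocampus with 4-MU, always from the same side, then fix the other hemisphere to confirm cellular uptake. That gives you a linear measurement from the same mice.

Should the cell and mouse results agree across these five lots, and the cell assay rejects a deliberately degraded aliquot, I'd reserve animals for manufacturing changes.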